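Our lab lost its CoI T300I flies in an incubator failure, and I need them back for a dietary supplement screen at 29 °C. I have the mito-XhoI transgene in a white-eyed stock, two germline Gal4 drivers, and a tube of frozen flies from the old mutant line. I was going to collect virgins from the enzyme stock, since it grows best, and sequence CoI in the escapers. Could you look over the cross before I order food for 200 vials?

Choose the mothers by matching their mtDNA to your frozen mutants. Sequence the whole mitochondrial coding region from that tube and from all three live stocks, and take the closest match that is homoplasmic for leucine at CoIII residue 109.

T300I needs that leucine to kill adults within five days at 29 °C. Most stocks carry proline, which leaves the mutant essentially normal. Both variants are harmless alone, so vigorous growth tells you nothing, and a correct CoI read could leave you with no defect for a supplement to rescue.

The original donor was a germline driver stock, so one of yours may qualify. If it does, cross its virgins to mito-XhoI males and follow the female line thereafter. If none qualifies, obtain a leucine lineage, because backcrossing to males cannot bring in mtDNA.

Confirm homoplasmy at both sites in the recovered lines, and backcross them and the donor control to one nuclear background. Order the food once a few pilot vials have shown the expected early deaths.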